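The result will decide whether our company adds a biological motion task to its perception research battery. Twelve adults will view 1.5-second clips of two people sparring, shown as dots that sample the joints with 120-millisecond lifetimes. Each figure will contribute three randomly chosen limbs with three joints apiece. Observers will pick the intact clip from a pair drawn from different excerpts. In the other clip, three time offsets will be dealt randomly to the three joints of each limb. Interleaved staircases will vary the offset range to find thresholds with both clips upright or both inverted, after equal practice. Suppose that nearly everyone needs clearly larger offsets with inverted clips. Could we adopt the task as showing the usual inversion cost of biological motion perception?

Shifting the joints in time does more than spoil the action, because it also makes limb segments stretch and neighbouring dots move less coherently. Observers might use those cues without seeing a person. However, turning a display over preserves every distance, speed and correlation between dots. A strategy based only on those quantities would give us equal thresholds in both orientations, so it could dilute an inversion cost but would not create one.

The 120-millisecond lifetimes add flicker, and sampling three limbs per figure leaves the bodies incomplete. Both could discourage people from seeing fighters at all. Yet the sampling is the same upright and inverted, and in the outcome we are supposing, enough structure has evidently survived for orientation to matter. Likewise, using different excerpts adds variation in how vigorous the clips look, but that is noise in both conditions, and it usefully prevents dot-by-dot matching.

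Inversion itself reverses the apparent direction of gravity along with the body, so we should consider whether single-dot motion explains the result. A time offset preserves each joint's characteristic accelerations, and both clips in a pair share an orientation, so gravity alone cannot identify the intact one. Familiar dynamics may help observers organise upright dots into limbs, but that is part of the ordinary inversion effect. Our claim does not depend on whether the advantage arises within limbs, across whole bodies or between the fighters.

Finally, equal practice and interleaved staircases spread learning and fatigue across the orientations. Twelve adults are enough for so consistent a within-person difference. If orientation were irrelevant, eleven or more would fall in the predicted direction only 13 times in 4,096, or about three times in a thousand.

None of these alternatives plausibly accounts for clearly higher inverted thresholds in nearly everyone. Given that result, we can be confident that the task shows the usual inversion cost of biological motion perception, and we can add it to the battery as planned.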